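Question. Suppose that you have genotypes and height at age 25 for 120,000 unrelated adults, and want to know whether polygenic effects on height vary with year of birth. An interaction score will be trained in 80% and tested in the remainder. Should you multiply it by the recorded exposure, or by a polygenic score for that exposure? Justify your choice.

Model answer. Putting a measured exposure inside a predictor is risky if the outcome helped to produce that exposure. Were the exposure a heritable trait whose genetic effects depended on height, the product would contain height and predict it automatically. We would then need the exposure's polygenic score, and tests in both directions.

That requires a route from outcome to exposure, and here there is none. Neither a person's adult height nor their genotype can change the year in which they were born, so a score for birth year would be no useful substitute.

Use the recorded year. Regress height on the additive score, birth year, the interaction score, its product with birth year, and covariates. Test the product with robust standard errors.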